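One minute of ultrasonic cleaning can chip the microscopic pillars on a deeply laser-textured electrode. The aim is to shed loose nanoparticles, but working surface goes with them. Charge storage falls, although pictures taken only afterwards show a richly structured metal.

Ribosomes suffer a chemical counterpart. Removing magnesium separates their two subunits, but also frees certain proteins, so that a standard marker can vanish from a subunit that is still present. In each case, processing overshoots its target and leaves little sign of what it took.

**Worked case**

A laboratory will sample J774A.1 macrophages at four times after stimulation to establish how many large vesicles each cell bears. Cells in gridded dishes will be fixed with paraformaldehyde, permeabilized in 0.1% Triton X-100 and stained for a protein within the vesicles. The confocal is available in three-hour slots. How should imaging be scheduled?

Any final image records only those protruding structures that withstand processing, and the most delicate are lost preferentially. Vesicles, like pillar fragments or ribosomal proteins, leave an apparently sound parent behind. A single session after this detergent treatment would understate production and could conceal its peak.

First change the treatment, since fixed vesicles are shed at concentrations as low as 0.01% SDS with 0.004% Triton. Give 8 minutes at room temperature in 0.0015% SDS and 0.0006% Triton in PBS, then one careful wash. About half may still be gone after staining, making stained counts minimum estimates. Therefore book two sessions, one just after fixation and one after staining, and compare transmitted-light counts to obtain retention for every time point.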